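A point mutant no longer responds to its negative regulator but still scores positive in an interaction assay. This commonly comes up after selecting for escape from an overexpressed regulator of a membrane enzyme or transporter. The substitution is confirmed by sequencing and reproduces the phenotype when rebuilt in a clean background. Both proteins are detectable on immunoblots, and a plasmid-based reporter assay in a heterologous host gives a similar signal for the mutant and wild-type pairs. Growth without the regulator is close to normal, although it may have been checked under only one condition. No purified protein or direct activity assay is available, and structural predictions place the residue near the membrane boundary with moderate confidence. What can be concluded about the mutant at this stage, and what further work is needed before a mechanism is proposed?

The substitution is sufficient to reduce sensitivity to the regulator, and the protein retains enough function to support growth under the conditions tested. Gross loss of either protein is unlikely. It cannot yet be concluded that binding is normal or that the residue transmits an inhibitory signal.

The likeliest explanation is weakened binding that the assay misses. A full-length pair can give an unchanged signal even when recruitment in native cells is essentially lost. Why is uncertain, but overexpression may saturate a reporter, or the proteins may remain associated through one contact after losing the one needed for inhibition. The next possibility is that the regulator binds normally but the mutant no longer adopts the inhibited state. Alternatively, increased activity or abundance may let the cell tolerate normal inhibition. A position near the membrane boundary fits all three, particularly given the uncertainty of the prediction.

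The most useful first experiment is to titrate the regulator in the native host, comparing mutant and wild-type growth alongside quantitative blots of membrane fractions. Sensitivity that returns at higher doses suggests weaker binding or spare capacity, whereas complete resistance is compatible with either loss of the inhibitory contact or uncoupling. Association should then be measured near native expression, by co-immunoprecipitation, crosslinking or regulator localisation, with an unrelated membrane protein and ideally a known nonbinding variant as controls. If the target occupies a visible site, start by imaging the regulator with the mutant as the only target copy. An intact, equally abundant fusion that becomes diffuse while the site persists indicates failed recruitment. Repeating the reporter assay at lower expression and with individual regulator domains is a cheap way to expose a masked defect. If a stable segment localises by itself, test it alongside the full-length regulator, even if it no longer inhibits.

Basal function should be tested without the regulator under conditions that make the target limiting, such as partial depletion, low substrate or a specific inhibitor. Better growth than wild type suggests hyperactivity. Substrate accumulation or product formation in cells can stand in for a purified assay.

Finally, conservative and disruptive substitutions at this and neighbouring positions can define a functional surface, and an allele-specific compensatory mutation in the regulator would support direct contact. Until these results agree, the appropriate description is "a regulator-insensitive variant that retains detectable interaction in a heterologous assay."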